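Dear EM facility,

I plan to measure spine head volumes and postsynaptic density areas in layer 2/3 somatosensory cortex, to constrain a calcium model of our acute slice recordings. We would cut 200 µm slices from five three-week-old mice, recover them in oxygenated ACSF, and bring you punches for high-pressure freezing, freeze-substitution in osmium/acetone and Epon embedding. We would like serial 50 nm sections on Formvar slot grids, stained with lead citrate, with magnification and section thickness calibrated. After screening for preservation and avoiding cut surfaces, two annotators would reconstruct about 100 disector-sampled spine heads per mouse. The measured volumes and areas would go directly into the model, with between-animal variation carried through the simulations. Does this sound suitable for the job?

Thank you for explaining how the measurements will be used, because that determines which artifacts matter. The most troublesome outcome would be well-preserved, consistently traced spines whose dimensions differ from those in your recordings. Slicing can cause swelling and spine remodeling, which would be a concern if you were modeling the intact brain. Your target is the acute slice, however, so recovered slices are the appropriate material, and avoiding cut surfaces excludes the worst injury.

Processing could also change dimensions without either annotator noticing. The main concern would ordinarily be aldehyde fixation followed by dehydration at room temperature, which redistributes water and shrinks tissue. High-pressure freezing and freeze-substitution largely avoid that route. Some change during substitution and embedding remains possible, but I would expect it to be modest beside the natural spread of spine volumes, and a borrowed correction factor could add error.

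Freezing quality is a more immediate limit, since 200 µm is near the maximum thickness that freezes well, and the center may develop ice crystals. That damage leaves recognizable segregation patterns, so your preservation screen should catch it. It is more likely to cost you some punches than to bias the accepted measurements unnoticed.

For the reconstructions, calibrated section thickness and magnification address the main scaling errors. A head roughly 300 to 600 nm across spans about six to twelve sections, which is adequate, although the smallest heads and obliquely cut densities will be less precise. Disector sampling prevents large spines from being chosen preferentially. Osmium with lead citrate should give usable contrast, and any weakness would be obvious before tracing began. Head volume and density area are also sensible geometric inputs for a calcium model.

The plan sounds suitable, and I would go ahead as written. I am fairly confident that the risk of materially misleading dimensions is low, because the preparation matches the tissue you record from and the likeliest technical failures would be visible during the screening you already propose.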